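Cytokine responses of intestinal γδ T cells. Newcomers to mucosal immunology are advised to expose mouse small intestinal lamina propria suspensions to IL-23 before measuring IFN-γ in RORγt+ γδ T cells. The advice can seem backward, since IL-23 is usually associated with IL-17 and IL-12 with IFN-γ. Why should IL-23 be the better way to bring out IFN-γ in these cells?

The reason is unsettled, but the effect is clear. In mixed suspensions from uninfected mice, these cells make negligible IFN-γ with PMA/ionomycin or anti-CD3 alone and produce it when IL-23 precedes PMA/ionomycin. IL-23 at 40 ng/ml reveals more producers than IL-12 at 20 ng/ml, chiefly cells making IL-17 as well. The IFN-γ response requires Tbet.

One possibility is that the cells acquire Tbet while retaining their type 3 identity, including the IL-23 receptor. IL-23 could instead act through neighboring cells, or IL-12 could be held back by its dose, the brief exposure or a lack of IL-18.

The procedure works in mixed suspensions under any of these explanations. Since IL-23 also increases IL-17A and IL-17F, the resulting profile describes capacity under that stimulus. To obtain it, incubate the suspension with IL-23 at 40 ng/ml for 3 hours, add PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin for a further 3.5 hours, and stain for IFN-γ alongside RORγt and IL-17A.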